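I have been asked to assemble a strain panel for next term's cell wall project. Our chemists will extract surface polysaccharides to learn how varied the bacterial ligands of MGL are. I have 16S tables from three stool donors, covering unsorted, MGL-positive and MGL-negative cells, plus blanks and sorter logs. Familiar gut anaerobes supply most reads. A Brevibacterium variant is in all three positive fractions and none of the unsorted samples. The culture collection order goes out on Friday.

The chemists can only find ligands on organisms I give them, so dropping a binder now could narrow their whole answer. I could dismiss Brevibacterium as skin carryover, but their question concerns binding. A rare resident or an intact stray cell could each carry a real ligand.

I will order from two lists. The first holds variants detected in every input and above 0.1% in two, ranked by the donor mean of positive event fraction × positive abundance / input abundance. The second holds recurring variants seen only after sorting. These stay unscored because I have no measured denominator. Brevibacterium keeps its place unless blanks or negative fractions of matched cell number contain similar levels. If it matches several species, I will order each.

Before anyone extracts polysaccharide, I will stain pure cultures with MGL at the sorting concentration and across a titration, alongside unstained and antibody-only tubes. Signal must drop with 100 mM GalNAc and with 10 mM EGTA. Strains that pass go to the chemists with their growth conditions, since glycans can change with the medium. I will make no claim that Brevibacterium lives in the gut.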